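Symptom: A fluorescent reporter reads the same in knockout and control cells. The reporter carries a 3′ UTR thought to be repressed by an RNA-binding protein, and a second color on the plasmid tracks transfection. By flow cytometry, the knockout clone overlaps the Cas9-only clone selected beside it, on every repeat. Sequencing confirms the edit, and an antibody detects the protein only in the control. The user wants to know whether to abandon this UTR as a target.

The usual response is to collect more repeats and then accept the negative, which assumes that the control contains a normal amount of repressor. A clone that has passed through Cas9 selection may retain only a small share while still growing well and giving a band. The assay then compares little protein with none. At one third of the parental level, expect one third of a linear effect, and possibly nothing if repression requires a threshold amount. Repeats reproduce the same bias.

Work through these steps, giving priority to the first.

1. Measure the repressor against the parental line. Culture parental cells, several control clones and the knockout side by side. Run them on one blot with twofold dilutions of parental lysate and a loading marker. If expression needs induction, induce them together and include an induction marker.
2. Repeat the cytometry with parental cells and controls close to their level. A low expresser may reveal a very sensitive UTR, but cannot rule one out.
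3. Divide reporter fluorescence by the transfection color, because raw brightness also follows plasmid uptake.
4. Include several established target UTRs and confirm their behavior with an independent assay. A single responder might need much less repressor than your candidate does.
5. Titrate the protein back into the knockout until it reaches the parental amount. Also deplete it acutely in parental cells, since clones can compensate during long selection. If the parent differs from both clones, use the titration to distinguish dosage from unrelated clonal changes.
6. Limit the claim to the dose tested. With a low or unmeasured control, state that the clones did not differ and that repression at normal levels remains possible.

Drop the candidate for these conditions if controls match the parent, known targets respond and acute depletion also shows nothing. Evidence for reduced expression in controls is limited, so let your blot decide whether it applies.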